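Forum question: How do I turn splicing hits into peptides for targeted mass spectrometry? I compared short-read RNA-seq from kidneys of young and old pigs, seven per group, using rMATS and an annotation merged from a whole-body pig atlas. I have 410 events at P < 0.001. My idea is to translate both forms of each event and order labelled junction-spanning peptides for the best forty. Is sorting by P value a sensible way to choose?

Best answer: First establish that both forms exist, or you may buy peptides for transcripts those kidneys lack. An atlas gives rMATS extra templates, which can yield more real hits plus absent structures, some with excellent P values. Repeat the run on identical alignments, keeping isoforms supported at either age, and flag atlas-only hits by coordinates without automatically dropping them. For every candidate, seek kidney long reads covering each path, or split reads on each defining junction with ages combined. Summed inclusion counts are insufficient. Rank the survivors and, because these checks are unvalidated, run RT-PCR before ordering.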